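Where does an error go when a fit is forbidden to correct it? In aligning photographs of sliced brain with an earlier MRI scan, the two hemispheres may need different depths, probably because they slide under the knife. If depth is tightly restricted, the software stretches the wrong anatomy sideways instead.

Likewise, a fluorescent voltage indicator may be calibrated against voltages calculated from borrowed membrane permeabilities. Excessive sodium and chloride terms narrow the calculated range, and the fitted sensitivity rises to compensate. In each case, the error migrates to something adjustable.

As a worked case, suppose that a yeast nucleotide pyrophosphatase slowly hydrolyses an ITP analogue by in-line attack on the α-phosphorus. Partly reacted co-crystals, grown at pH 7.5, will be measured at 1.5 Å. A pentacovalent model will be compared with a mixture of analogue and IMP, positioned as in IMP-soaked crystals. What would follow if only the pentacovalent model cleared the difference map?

The IMP position is restricted, as depth and voltage were, and the pentacovalent model offers the compensating freedom. It could win simply by covering a product oxygen that the mixture misplaces. This risk is real in one dUTPase, where added product relaxes but product generated in the lattice retains its post-inversion pose. For the yeast enzyme it is only a suspicion, but it leaves the intermediate unproven.

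The proper reference is the same analogue co-crystal after its reaction has finished. Measure the first-order hydrolysis constant k by phosphorus-31 NMR, withhold fresh analogue, and harvest around 3/k and later, since crystal rates may differ. Accept crystals with well-defined monophosphate and no leaving-group phosphates. Build their product from omit maps, compare it with soaked IMP, and rerun the mixture using the aged pose.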